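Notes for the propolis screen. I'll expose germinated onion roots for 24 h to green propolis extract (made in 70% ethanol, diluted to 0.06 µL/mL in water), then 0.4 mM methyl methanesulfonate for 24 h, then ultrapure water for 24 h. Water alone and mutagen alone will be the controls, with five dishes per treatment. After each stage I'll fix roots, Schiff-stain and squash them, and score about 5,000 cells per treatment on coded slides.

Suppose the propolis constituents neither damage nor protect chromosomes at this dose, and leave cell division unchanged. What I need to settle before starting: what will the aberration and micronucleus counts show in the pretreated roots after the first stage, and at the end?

Your Schiff stain reveals DNA, so you are counting broken or missegregated chromosomes and the micronuclei they leave after division. Anything else that damages chromosomes could add to those counts, and anything that stops division could hide damage.

The ethanol is worth checking because your controls lack it. At 0.06 µL/mL, the extract contributes about 0.004% ethanol, or 0.7 mM. Disturbing root mitosis would take roughly a hundred times that or more, so it should neither add damage nor appreciably alter the later mutagen response.

Methyl methanesulfonate can itself slow division and delay the appearance of micronuclei. However, both exposed groups share that delay, the propolis leaves division unchanged, and the final day in water allows damage to become visible.

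With inactive propolis, you should see only background aberrations and micronuclei after the first stage, matching the water control. At the end, the pretreated roots should be clearly above water and about equal to mutagen alone, provided that control receives its mutagen and recovery on the same schedule. Aberrations may ease during recovery while micronuclei persist or rise, but both groups should move together, with no apparent protection.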